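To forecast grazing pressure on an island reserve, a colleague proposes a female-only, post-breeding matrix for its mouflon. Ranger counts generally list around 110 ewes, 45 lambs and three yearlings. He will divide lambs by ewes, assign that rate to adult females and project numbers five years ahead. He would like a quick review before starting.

Check first whether yearlings persistently fall below previous lambs times plausible survival, allowing for coverage. Desert bighorn counts often lack yearlings, likely through confusion with ewes, but mouflon need their own check. Hidden yearlings would make his model underproduce lambs.

The alternative is R = lambs / (ewes + all yearlings), with 0.5R daughters per adult female and twice that per yearling female, covering both sexes. Lamb totals balance if those sexes enter equally and modeled and surveyed yearling shares agree. Only later counts can show whether it forecasts better. If the shortfall is confirmed, he should switch.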